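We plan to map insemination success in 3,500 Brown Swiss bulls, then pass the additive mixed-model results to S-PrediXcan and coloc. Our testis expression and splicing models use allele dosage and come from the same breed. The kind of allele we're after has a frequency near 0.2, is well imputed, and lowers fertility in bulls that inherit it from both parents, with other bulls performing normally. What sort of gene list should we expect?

Prediction models often transfer poorly between populations, but yours come from the breed you're mapping.

What concerns me is fitting a steady trend to a response that stays level and then drops. The trend expects the middle group to be halfway affected, and when that group is large and normal, much of the evidence is lost.

Your middle group is the 32% of bulls that are heterozygous, while the whole effect sits in the 4% with two copies. In theory, additive coding keeps 2q/(1+q) of the chi-square signal, a third at a frequency q of 0.2. A locus worth 60 would score around 20, below the genome-wide threshold of about 30. Expect a short list that omits real loci.

Give S-PrediXcan and coloc recessive statistics for such loci. This looks incompatible with dosage weights, but it is a workable approximation, because one haplotype can shift splicing copy by copy and harm only homozygotes.

Alongside 0/1/2, fit 1/0/0 and 0/0/1 for reference homozygotes, heterozygotes and alternate homozygotes. Keep each variant's recessive result with the smaller P value, reversing the sign for 1/0/0. Wherever recessive peaks are stronger, supply those statistics unthresholded, for splicing as well as expression. Picking the better coding inflates significance, so check for inflation away from the peaks, and accept only Bonferroni-significant genes with PP.H4 above 0.8.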